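Glance at a native gel of guanine-rich DNA, and you may count too many strands. A slow band looks like several strands bound together. Yet a lone strand, folded with a particular arrangement of loops, can travel just as slowly, and you need something like magnetic resonance to tell which you have.

With bacteriophages you may count too few. A stock can give one density band and uniform particles under the microscope, yet hold two different genomes. Both errors come from judging identity by a property that the alternatives share.

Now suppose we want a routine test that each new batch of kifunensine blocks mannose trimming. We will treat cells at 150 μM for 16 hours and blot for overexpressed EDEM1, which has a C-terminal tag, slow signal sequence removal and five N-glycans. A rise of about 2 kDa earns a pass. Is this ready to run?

Ask what else could earn that pass. A size window admits anything that fits, just as the density band admits either phage. Our slow band might carry 0.8–3.2 kDa of extra mannose, or roughly 2–4 kDa of signal sequence, or both. We could credit a batch with more mannose retention than it produces.

And we have a specific reason for doubt. Following this treatment, EDEM1 keeps some of its shift when its N-glycans are taken off. Delayed signal cleavage could explain that, though it hasn't been established. So amend the test. Split the denatured control and treated lysates, digest one portion of each with PNGase F, and run everything on one gel. Confirm that digestion is complete, and judge the batch by how much of the gap digestion removes.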